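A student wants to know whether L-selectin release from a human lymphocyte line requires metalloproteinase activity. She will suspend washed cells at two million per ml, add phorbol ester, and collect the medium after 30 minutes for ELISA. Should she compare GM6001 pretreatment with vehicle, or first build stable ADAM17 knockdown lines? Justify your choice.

Model answer: The drug experiment infers an enzyme's role from the response to a blocker. Such an inference can fail when the blocker is ineffective under the assay's conditions, since continued activity is then mistaken for independence. For unknown reasons, GM6001 and BB-94 only weakly reduce the ADAM17-dependent release of FAS from resting vascular smooth muscle cells over several days. That kind of shedding calls for stable knockdown, supported by comparing TIMP-3 with TIMP-1 and TIMP-2.

Her release, however, is triggered by phorbol ester and measured within half an hour. This is acute, stimulated shedding, against which these inhibitors work well.

She should therefore use GM6001. She can pretreat the cells, keep the drug present during stimulation, and compare release with matched vehicle and unstimulated controls. Loss of the stimulated increase would answer her question without any knockdown lines.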